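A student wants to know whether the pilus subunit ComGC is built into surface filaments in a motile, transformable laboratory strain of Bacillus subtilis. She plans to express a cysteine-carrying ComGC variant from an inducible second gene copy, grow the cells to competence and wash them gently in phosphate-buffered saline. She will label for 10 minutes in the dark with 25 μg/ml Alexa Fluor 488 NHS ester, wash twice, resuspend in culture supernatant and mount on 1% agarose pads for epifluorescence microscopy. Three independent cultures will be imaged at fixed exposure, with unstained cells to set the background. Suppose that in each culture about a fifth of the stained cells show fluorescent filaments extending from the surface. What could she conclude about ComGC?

If I imagine this ending in a mistaken claim about ComGC, I have to ask how a filament could glow without containing it. The unstained cells would look properly dark and all three cultures would agree, but those checks only show that the fluorescence depends on dye and is reproducible. Neither tells me which protein took up the label.

That leads me to the chemistry. An engineered cysteine is a handle for a thiol-reactive dye such as a maleimide. An NHS ester reacts mainly with primary amines, meaning lysines and protein amino termini, so the cysteine confers no useful selectivity. Any exposed protein can be labelled, and I would expect the cell bodies to stain as well.

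Is there another filament abundant enough to matter? This strain is motile, so it makes flagella, each containing thousands of flagellin subunits with accessible lysines. Amine-reactive dyes stain flagella well, and gentle washing will preserve them. They are typically several micrometres long, so they would be much easier to see than short competence pili against a bright cell surface. I think this is the likeliest source of the filaments.

It is tempting to match the one-fifth of cells to the competent subpopulation, but flagellar expression also varies between cells, and handling breaks some flagella off. The fraction cannot identify the structure.

She could conclude only that some cells carry amine-labelled surface filaments, probably mostly flagella. The result would say nothing either way about ComGC incorporation, and I would expect similar filaments without the variant. She should switch to Alexa Fluor 488 C5-maleimide and compare induced cells with identically stained uninduced cells and cells expressing ComGC without the added cysteine. Filaments that require the cysteine variant, persist in a hag deletion lacking flagellin and disappear without the assembly ATPase ComGA would be good evidence that ComGC is built into pili.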